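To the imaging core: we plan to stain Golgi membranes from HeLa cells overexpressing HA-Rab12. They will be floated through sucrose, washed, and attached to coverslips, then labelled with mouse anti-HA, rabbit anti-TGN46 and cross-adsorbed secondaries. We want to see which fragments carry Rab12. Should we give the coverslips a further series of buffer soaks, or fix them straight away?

Antibody cross-reaction is the common worry in double labelling, but your separate hosts and cross-adsorbed secondaries cover it. More interesting is that you're fixing an abundant protein that has both free and bound forms. Free copies trapped by fixation can veil the bound ones. In whole cells, Rab12 tagged at either end can be hidden at the Golgi this way, which is why people release the cytosol with cold digitonin first, a step with mixed results that you'd need to check there.

That masking requires cytosol to be present when the fixative arrives. Yours will have been left behind during flotation and washing, so further soaks have no haze to remove. Fix straight away, in 4% paraformaldehyde for 15 minutes, and stain as usual.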